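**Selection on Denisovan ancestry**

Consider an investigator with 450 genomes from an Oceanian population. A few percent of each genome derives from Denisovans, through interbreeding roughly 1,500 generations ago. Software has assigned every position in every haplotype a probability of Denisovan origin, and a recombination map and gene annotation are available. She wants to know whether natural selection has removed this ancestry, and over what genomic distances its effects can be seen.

Tracts average about 1/t Morgans after t generations, here roughly 70 kb, so windows of that size seem natural. However, averaging cannot restore a short tract missed in every carrier. Maps of old, rare ancestry from different callers may agree only weakly over tens to hundreds of kilobases, with good agreement requiring several megabases.

The errors also appear to have a direction. Selection against introgression makes ancestry correlate positively with recombination, but the longer tracts in low-recombination regions are easier to find, which pulls the correlation down and can make it negative. The analysis must therefore establish its resolution first.

1. Run several callers. For each, calculate frequencies from mean posteriors and from calls at several thresholds.
2. Interpolate ancestry and recombination onto an even grid, using genetic distance if timing is of interest. Cap extreme recombination rates or take logarithms.
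3. Apply the maximal overlap Haar wavelet transform to each chromosome. This separates scales that ordinary windows mix.
4. At each scale, calculate the variance as the mean squared coefficient, and the correlation ρ between coefficients of two signals. Weight the chromosomes containing that scale by length, and jackknife over chromosomes.
5. Correlate the ancestry maps with one another. This is the decisive step, because it identifies the scales worth interpreting.
6. Correlate each map with recombination. A scale contributes ρ√(pq) to the overall correlation, where p and q are its shares of the two variances. Among-chromosome and leftover scaling terms supply the remainder.

Accept only results that persist across callers and thresholds, remembering that callers may share biases, and examine gene density as a confounder. At reliable scales, ρ² is a rough lower bound on the share of ancestry variance due to selection.

Negative fine-scale correlations are suspected artifacts, although a true reversal of selection could also cause them. The evidence rests on one admixture history without ground truth, so let step 5 set the resolution for each dataset.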